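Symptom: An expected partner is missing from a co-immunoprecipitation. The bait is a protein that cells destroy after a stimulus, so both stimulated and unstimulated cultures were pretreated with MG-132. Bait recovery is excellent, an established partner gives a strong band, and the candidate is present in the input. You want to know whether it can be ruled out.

Repeat with and without MG-132 side by side, each with and without stimulus. Proteasome inhibition can weaken one interaction while strengthening your bait and positive control bands. Preserve bait by stimulating briefly, choosing the time from a drug-free time course, and use more cells if necessary. If only two samples are possible, omit the drug from both. Compare background-subtracted partner signal divided by precipitated bait. Evidence for this effect is sparse, so let the repeat decide. Meanwhile, record only "undetected in proteasome-inhibited cells."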